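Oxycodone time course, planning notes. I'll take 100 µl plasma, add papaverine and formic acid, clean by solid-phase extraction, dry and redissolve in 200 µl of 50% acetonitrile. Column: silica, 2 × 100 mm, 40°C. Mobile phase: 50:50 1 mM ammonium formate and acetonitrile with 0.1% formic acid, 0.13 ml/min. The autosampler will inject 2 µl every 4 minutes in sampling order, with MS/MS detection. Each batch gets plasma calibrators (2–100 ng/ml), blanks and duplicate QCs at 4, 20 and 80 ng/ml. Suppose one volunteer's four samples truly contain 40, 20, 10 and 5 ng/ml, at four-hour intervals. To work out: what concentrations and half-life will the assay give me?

I'll trace the oxycodone from plasma to peak. Some may pass through the cartridge, stay on it or fail to redissolve, although little should evaporate or decompose during drying. The plasma calibrators undergo the same losses, so these mostly drop out. Even at full recovery, my 2 µl injections contain only 40, 20, 10 and 5 pg, far too little to overload the column.

Could some stay in the injector or on the silica and appear in the next run? Basic drugs can stick, but the acidic, buffered, half-organic mobile phase should keep them moving. Each sample follows one only twice as concentrated, so a generous 1% carryover adds just 2%. I would need about 10% carryover for a 20% error, and the blanks would expose that. Even following the 100 ng/ml calibrator, 1% adds only 1 ng/ml to my first sample. Papaverine is equal in every extract, so its carryover is nearly constant and is absorbed by calibration.

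At the source, papaverine may not track oxycodone's ion suppression exactly, so this volunteer's plasma could read slightly differently from the calibrators. That bias should be modest and similar across all four samples, moving the concentrations together without changing the slope.

I therefore expect about 40, 20, 10 and 5 ng/ml, each within roughly 10–15%. Plotting log concentration against time should give a straight line with an elimination constant near 0.173 per hour, and a half-life of about 4 hours.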